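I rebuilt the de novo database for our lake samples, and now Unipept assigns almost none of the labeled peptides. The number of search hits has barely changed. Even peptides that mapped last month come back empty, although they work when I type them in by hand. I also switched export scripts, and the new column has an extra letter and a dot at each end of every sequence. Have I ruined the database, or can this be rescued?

Your database is almost certainly fine. The new script is exporting flanking residues, the amino acids just before and after each peptide, separated by dots. Unipept needs the bare peptide, which explains why typing it works.

Keep only the text between the first and last dots. In Excel, =MID(A2,3,LEN(A2)-4) does this when every entry has two extra characters at each end. Don't just delete the dots, because the extra letters would become part of the sequence. Remove any modification annotations too, then resubmit with I and L equated. You don't need to repeat the search.

Test ten of last month's peptides first. If they still fail, check for stray spaces or quotation marks. Once they map, put the cleanup into the export script.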